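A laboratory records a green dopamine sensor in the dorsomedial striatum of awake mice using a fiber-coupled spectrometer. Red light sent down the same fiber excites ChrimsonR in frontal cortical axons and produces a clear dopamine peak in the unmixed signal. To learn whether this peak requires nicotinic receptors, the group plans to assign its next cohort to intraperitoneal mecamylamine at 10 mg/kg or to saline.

**1. What would equal peaks in the two groups mean?**

They would leave the question open. Whatever the detector, this systemic dose can spare dopamine driven by optogenetic stimulation of cortical terminals, even while strongly reducing sensory responses.

**2. How should the experiment be run instead?**

Deliver the drug where you record, through an optofluid cannula, which combines a fiber with a drug channel. Stimulate every 30 seconds for about 7.5 minutes, infuse mecamylamine (2 µg/µL in sterile saline) at 0.06 µL/min for about 10 minutes, and record again. Give each mouse saline on another day, counterbalancing the order. Compare treatments within mice using 100 × post-infusion peak / baseline peak. Expect the drug to remove somewhat more than half.

**3. What should be checked before crediting the loss to nicotinic receptors?**

The loss must exceed that with saline. Concentrated mecamylamine can also block NMDA receptors, and its specificity here is unconfirmed, so check that evoked acetylcholine signals survive the infusion.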